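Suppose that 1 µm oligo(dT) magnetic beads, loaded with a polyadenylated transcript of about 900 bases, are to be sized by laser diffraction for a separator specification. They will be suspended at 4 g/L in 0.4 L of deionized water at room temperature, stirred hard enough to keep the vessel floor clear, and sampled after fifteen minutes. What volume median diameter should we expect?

Dense beads raise the fear of settling before sampling, but the stirring takes care of that. A less obvious assumption is that each object the instrument sees is one unit, although the units have had time to meet. Wherever units stick together, a method that cannot see inside the group reports fewer and larger individuals. Microbiologists face this when sonication that disperses an untreated biofilm leaves a stressed one in clumps. Each clump should yield only one colony, making survivors seem scarcer than they are.

Here a cluster of beads would register as one large bead. Since clusters are easier to capture, a separator specified for that diameter could let single beads escape.

Charge repulsion might seem to rule this out in water, but these loaded beads agglomerate there despite vigorous stirring, probably through their RNA. Expect about 6 µm, with most of the growth in the first five minutes. In Tris binding buffer with 0.5 M LiCl and 1% SDS, they stay near 1.1 µm, probably because adsorbed detergent protects them. To obtain the single-bead size, use that buffer and probe-sonicate the 0.4 L for one minute at about 50 kW/m³. Measure at once and every five minutes while stirring, and confirm by microscopy that the beads are separate.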